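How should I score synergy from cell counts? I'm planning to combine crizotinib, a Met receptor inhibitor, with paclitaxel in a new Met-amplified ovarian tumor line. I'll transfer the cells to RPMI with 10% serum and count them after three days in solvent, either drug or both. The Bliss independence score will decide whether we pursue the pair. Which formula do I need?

Divide each treated count by its solvent count. Bliss predicts a combined fraction equal to the product of the two single-drug fractions, and a lower observed fraction suggests synergy.

That score can mislead if your controls aren't dividing. A Met-amplified line from a recurrent mouse mammary tumor needs the Met ligand, hepatocyte growth factor (HGF), to proliferate even in serum, and crizotinib curbs that proliferation. The same need in your line could mask both drugs, since paclitaxel acts mainly on dividing cells.

Labs disagree about this dependence, so run a pilot. Wash out any HGF, take a baseline count, and grow replicates for three days in solvent or 500 nM crizotinib, each with and without 250 ng/mL HGF. Calculate doublings as log2(final/baseline). Compare the solvent groups for HGF dependence, and drug with matching solvent for sensitivity.

If neither control grows, fix the culture. Keep plain medium if HGF changes nothing, and score both media if it only helps. If growth requires HGF, put it in every well of the combination experiment and calculate Bliss from those counts.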